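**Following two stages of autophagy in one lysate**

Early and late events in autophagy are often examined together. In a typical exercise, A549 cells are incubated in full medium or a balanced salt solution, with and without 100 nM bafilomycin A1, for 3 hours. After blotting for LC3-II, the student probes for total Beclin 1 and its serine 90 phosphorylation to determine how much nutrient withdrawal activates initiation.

Fed cells exposed to bafilomycin are not a negative control. Besides blocking lysosomes, this treatment stimulates S90 phosphorylation, so using it as the baseline can conceal activation. Express phospho-S90 relative to total Beclin 1, and **divide starved by fed using only lanes without inhibitor**.

Then compare the two fed lanes to quantify the inhibitor's effect, which has been described only qualitatively. Its prevention by N-acetylcysteine suggests oxidative stress, on sparse evidence. Test this by repeating the fed pair after a 1-hour pretreatment with 5 mM N-acetylcysteine, which should remove the extra signal.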